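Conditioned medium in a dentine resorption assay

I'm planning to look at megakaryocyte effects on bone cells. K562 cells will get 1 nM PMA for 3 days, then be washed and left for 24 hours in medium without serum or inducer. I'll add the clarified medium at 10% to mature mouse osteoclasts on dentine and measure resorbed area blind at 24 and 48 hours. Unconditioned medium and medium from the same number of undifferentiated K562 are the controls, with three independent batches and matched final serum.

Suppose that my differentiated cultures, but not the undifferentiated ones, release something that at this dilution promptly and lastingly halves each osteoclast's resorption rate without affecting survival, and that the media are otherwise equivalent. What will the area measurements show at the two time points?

A mature osteoclast settling on dentine attaches, forms a sealing zone and begins to dissolve mineral and digest matrix. When the conditioned medium arrives, it stays alive but promptly slows to half speed. Its pits remain even if it moves on or dies, so each measurement records all its work up to that time.

Any excavation before treatment would be shared by all groups and would dilute the difference. A few hours of settling contribute little against 24 hours of resorption, although a day's head start would need a baseline subtraction. The cell may also tire during the second day, as isolated mouse osteoclasts often do. However, survival is equal and the inhibition persists, so both groups would slow together and retain their ratio.

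The factor reaching the cell comes from a leukaemia line and might not be made by true megakaryocytes. That limits the biological interpretation until primary cells are tested, but it cannot alter the response to the activity assumed here. Residual PMA is greatly reduced by washing and tenfold dilution, and the media are stipulated to be otherwise equivalent.

With treatment starting as resorption begins, the differentiated-cell medium should therefore give about half the resorbed area of either control at both 24 and 48 hours, with the two controls alike. The absolute gap should widen as long as resorption continues. For illustration, control areas of 10 and 20 units would correspond to treated areas of about 5 and 10.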